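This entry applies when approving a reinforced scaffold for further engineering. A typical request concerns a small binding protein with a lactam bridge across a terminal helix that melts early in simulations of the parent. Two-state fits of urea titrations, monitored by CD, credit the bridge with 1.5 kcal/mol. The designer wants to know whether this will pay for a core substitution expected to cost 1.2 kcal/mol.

1. Confirm that the parent helix is labile, using low amide protection or broad NMR lines. Burial does not establish membership in the slow-exchanging core.

2. If it is labile, budget almost no global gain and treat the CD value as a likely ceiling. Ellipticity includes independently melting helices, so securing one can shift the curve while leaving the core about as vulnerable as before.

3. Measure hydrogen exchange with and without the bridge. Use identical time points, concentrated between a quarter of the parent's core half-life and three half-lives, plus a few late ones. Small differences require roughly 5% precision.

4. Match the CD conditions and check for dimers, because either can confound the comparison.

5. Calculate PF = k_intrinsic/k_observed and, under EX2 conditions, ΔΔG = RT ln(PF_bridged/PF_parent). Credit only the most protected core amides, since larger gains beside the bridge are local.

6. Approve the substitution if this core gain covers its cost. Always measure, because the caution rests on limited evidence and supplies no standard discount. CD may be accurate for changes within stable helices.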